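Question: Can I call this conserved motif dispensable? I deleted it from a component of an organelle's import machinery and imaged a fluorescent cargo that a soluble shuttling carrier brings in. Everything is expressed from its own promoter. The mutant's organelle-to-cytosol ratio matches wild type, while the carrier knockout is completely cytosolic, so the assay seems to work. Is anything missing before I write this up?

Best answer: Most people compare cargo at native expression and stop, but that test favors false negatives. Cells may have far more carrier than they need and keep making more, so delivery can continue while used carrier gets stranded. Your knockout shows that some carrier is necessary without telling you how much is spare.

The essential fix is to repeat the comparison when carrier is scarce. Make wild type and mutant with both native and reduced expression, and keep the knockout. Put two reporters in each, one that needs the carrier and one that does not.

In yeast, you can reduce translation with tetracycline and a responsive riboswitch placed just before the carrier's start codon. Treat the controls the same way. Aim first for a tenfold drop, measured by immunoblot with a small tag you have shown to be harmless, and confirm similar amounts in both backgrounds. Wild type must still import normally, so ease the repression if it does not. Support for that starting figure is mostly qualitative and comes from a single yeast motif, which is why you should titrate it yourself.

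Now compare the organelle-to-cytosol ratios at each level. If the mutant falls behind only at low carrier, and only for dependent cargo, the surplus was covering for it. If both cargoes fail, suspect a broader problem.

Next, ask where the carrier sits at native expression. Spin lysates at 2,000g, spin the supernatant at 20,000g, and compare pelleted with total carrier, immunoprecipitating first if bands are faint. An excess in the mutant pellet suggests failed return to the cytosol. That excess should disappear when you delete the receptors that bring the carrier in, and mostly remain without the other pathway's receptors. Claiming that it is inside takes protease protection.

For now, write that you detected no defect at native levels and that a role remains open. If depletion uncovers one, write "required when carrier is limiting," since that result alone fits either weaker entry or faulty recycling.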